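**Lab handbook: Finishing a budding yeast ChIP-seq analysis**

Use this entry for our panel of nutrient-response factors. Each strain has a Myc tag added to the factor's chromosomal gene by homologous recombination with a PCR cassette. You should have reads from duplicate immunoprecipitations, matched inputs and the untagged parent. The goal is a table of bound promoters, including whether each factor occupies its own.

1. Check how the strain was built. Factors supplied on large extra clones can produce false peaks throughout the clone's source region. Ours are tagged in place, which duplicates no neighboring DNA, so that region needs no exclusion.
2. Call peaks against input to account for uneven coverage.
3. Remove signals shared with the untagged parent, because they do not depend on the tag.
4. Keep peaks found in both duplicates to limit noise.
5. Assign promoters, judging the factor's own by the usual criteria, since its copy number is unchanged.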